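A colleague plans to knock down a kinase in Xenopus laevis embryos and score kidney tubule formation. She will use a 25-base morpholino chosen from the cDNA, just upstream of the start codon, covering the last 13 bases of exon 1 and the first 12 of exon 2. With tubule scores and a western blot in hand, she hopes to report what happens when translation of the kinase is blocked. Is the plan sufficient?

A quick report could credit blocked translation for protein lost through mis-splicing. An intron divides her target in the pre-mRNA, yet about 12 consecutive paired bases can cause intron retention. The Xenopus evidence is narrow, so that number is no threshold.

She should map the target onto the genome and run RT-PCR for retention and exon skipping at her phenotyping dose, using DNase-treated RNA and a control without reverse transcriptase. If a sequence-confirmed abnormal product is enriched over control-injected siblings, she should report a splice blocker that may also block translation.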